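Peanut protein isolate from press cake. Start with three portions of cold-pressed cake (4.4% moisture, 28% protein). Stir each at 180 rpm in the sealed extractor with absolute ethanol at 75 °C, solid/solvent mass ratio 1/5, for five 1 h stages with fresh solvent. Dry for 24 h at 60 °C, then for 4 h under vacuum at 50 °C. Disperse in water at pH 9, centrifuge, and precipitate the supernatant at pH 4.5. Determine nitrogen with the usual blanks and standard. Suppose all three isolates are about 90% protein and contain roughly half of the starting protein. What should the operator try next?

I start with what the ethanol does besides removing oil. Five hours at 75 °C might denature the protein and leave it insoluble, but alcohol damages seed globulins most when water is present to loosen their structure. Here, 100 g of cake brings 4.4 g of water into 500 g of ethanol, which is under 1% in the first stage and less afterwards. The sealed vessel keeps it dry, and arachin and conarachin are very heat stable in that state. To explain the whole shortfall, this treatment would have to insolubilize about half the protein, whereas I expect a modest loss. Ethanol also removes some sugars and phenolics, which helps purity, and drying at 60 and 50 °C should add little damage.

The water and centrifuge look more consequential. Alkali at pH 9 is mild, but the fibrous residue swells and carries away extract containing dissolved protein. As a rough estimate, a single separation could lose 15 to 25% that way, with more remaining inside unbroken cells. That is a substantial, recoverable part of the missing half.

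The acid also fractionates as it precipitates. At pH 4.5 the globulins come down, while some albumins and the nonprotein nitrogen remain dissolved, perhaps roughly another 10 to 20% of the extracted nitrogen. Together, these ordinary losses make 90% purity at about 50% recovery a credible result for one pass.

I would keep the ethanol treatment and next try re-extracting the residue once or twice with fresh water at pH 9, at about 1:10, milling the defatted meal first if it is coarse. I would pool the extracts, precipitate as before, and measure nitrogen in the residue and acid supernatant to close the balance. I expect a useful gain in recovery at similar purity. If much of the loss is in the acid supernatant, ultrafiltration is the next step.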